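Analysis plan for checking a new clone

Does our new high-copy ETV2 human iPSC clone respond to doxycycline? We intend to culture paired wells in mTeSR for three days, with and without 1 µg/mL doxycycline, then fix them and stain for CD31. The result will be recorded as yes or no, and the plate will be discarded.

We will score the clone as responsive if clear CD31 staining appears with doxycycline and is absent from the control.

Medium choice would matter if we needed nearly pure, unsorted endothelium from this clone. Plain DMEM/F12 outperforms mTeSR for that purpose, although not in every lab's hands, so we would first compare purity and yield ourselves.

Here we need only see positive cells, and a working clone makes plenty in mTeSR. Leftover unconverted cells cannot change a yes into a no. We will run the check in mTeSR.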